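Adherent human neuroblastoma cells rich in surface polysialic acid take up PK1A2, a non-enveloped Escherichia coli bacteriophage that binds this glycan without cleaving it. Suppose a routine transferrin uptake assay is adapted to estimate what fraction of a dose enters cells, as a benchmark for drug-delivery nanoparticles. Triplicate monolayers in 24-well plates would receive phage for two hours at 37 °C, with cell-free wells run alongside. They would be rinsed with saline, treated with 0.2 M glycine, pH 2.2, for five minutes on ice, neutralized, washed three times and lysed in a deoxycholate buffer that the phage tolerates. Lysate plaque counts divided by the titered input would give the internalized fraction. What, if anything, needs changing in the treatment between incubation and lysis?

I need every plaque to come from a phage that was inside a cell. Free phage should leave with the washes, the cell-free wells cover sticking to plastic, and deoxycholate tolerance is given. That leaves phage bound to the cell surface, which cell-free wells cannot reveal. With abundant polysialic acid and a phage that never cleaves it, that pool could easily exceed the internal one.

Would the acid remove it? Stripping works for transferrin because low pH releases its iron and loosens receptor binding on return to neutrality. A phage holding several glycan chains through multiple tailspikes need not behave that way. At pH 2.2, many sialic acid carboxylates will be protonated, which may weaken binding, but that reverses on neutralization, so released phage still in the well could reattach.

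Killing the surface phage would serve equally well, since I am counting plaques. Many tailed phages are acid-sensitive, but other non-enveloped phages survive this very buffer, and I have no inactivation figure for cell-bound PK1A2 after five minutes on ice. I can't count on either removal or killing. If 10% of the dose binds and a tenth of that survives, I get 1% apparent uptake with no entry at all.

So I want a step aimed at the attachment itself. Soluble polysialic acid would compete, but might displace a multivalent particle slowly. Endosialidase destroys the receptor, prevents rebinding and cannot cross intact membranes. Keeping it cold would halt further uptake, although digestion will be slower and bound phage may shield some chains, so clearance needs measuring.

I would aspirate the acid before neutralizing, add a cold endosialidase digestion, then wash and lyse. I would first validate that sequence on cells given phage at 4 °C, where it binds without entering, extending digestion until residual counts are small beside the 37 °C signal. The resulting ratio estimates the internalized phage that remains infectious, a lower bound on total entry.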